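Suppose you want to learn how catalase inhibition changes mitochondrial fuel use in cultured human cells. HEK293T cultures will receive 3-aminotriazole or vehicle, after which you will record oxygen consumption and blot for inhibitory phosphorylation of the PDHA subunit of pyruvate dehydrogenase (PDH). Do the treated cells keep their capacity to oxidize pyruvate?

Answering this requires an enzyme assay, because catalase inhibition can lower PDH activity with no detectable rise in phosphorylation. Catalase removes peroxide, and peroxide inhibits PDH by oxidizing cysteines on another subunit, DLAT. Respiration is no safeguard, since peroxide can raise it while PDH slows. Laboratories differ in what they observe, so establish the relationship in your own cultures.

Divide each treated and vehicle sample in two. Blot one portion for phosphorylated and total PDHA. From the other, prepare a mitochondrial lysate and follow pyruvate-dependent NADH formation, adding 0.2 mM GNE-140 to stop lactate dehydrogenase from consuming the NADH. Compare rates per unit of protein. These describe the extracted enzyme and do not measure flux in living cells.

Where activity and phosphorylation move in opposite directions, keep the blot as a guide to direction under those conditions. Where activity declines and phosphorylation is steady or lower, base your conclusion on activity, and examine DLAT by PEG exchange, which displays reversibly oxidized cysteines as shifted immunoblot bands.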